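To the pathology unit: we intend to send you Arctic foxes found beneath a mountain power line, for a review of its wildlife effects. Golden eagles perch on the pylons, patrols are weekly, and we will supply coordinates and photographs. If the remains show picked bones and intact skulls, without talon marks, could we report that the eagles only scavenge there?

You could not. A missing mark means little once the surface that carried it has been removed. Birds can eat away a fox's wounds within hours, so a kill could pass for scavenging, and you might wrongly dismiss the pylons as hunting perches.

Please have patrols open the jaws before lifting the carcass. Feathers can persist there, probably from a defensive bite. They should be photographed in place and packed dry, separately from loose feathers, for identification. We will skin the upper neck and shoulders, where Arctic foxes can have bleeding talon wounds despite an unmarked skull. Severed ribs can come from an eagle's meal and won't identify the killer. Eagle feathers in the mouth, without evidence of another attacker, justify reporting probable predation. If only feeding signs remain, report the cause as undetermined.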